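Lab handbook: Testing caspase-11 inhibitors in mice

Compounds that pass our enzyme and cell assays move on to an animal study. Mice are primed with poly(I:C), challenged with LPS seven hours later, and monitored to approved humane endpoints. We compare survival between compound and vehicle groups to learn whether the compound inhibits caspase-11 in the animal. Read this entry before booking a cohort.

1. Pilot around 25 mg/kg LPS in PBS in primed wild-type, *Tlr4*−/− and *Casp11*−/− mice, because this guide value reflects only one colony.
2. Monitor beyond 48 hours, because *Tlr4*−/− mice succumb late.
3. Adopt the lowest dose reliably bringing *Tlr4*−/− mice to endpoint. Below it, TLR4 blockers can pass as caspase-11 inhibitors despite priming.
4. Require a *Casp11*−/− advantage, but accept roughly one-quarter survival. Reducing the dose to save most risks restoring TLR4 dependence.
5. Include compound and vehicle groups lacking TLR4, since protection there cannot reflect TLR4 blockade.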